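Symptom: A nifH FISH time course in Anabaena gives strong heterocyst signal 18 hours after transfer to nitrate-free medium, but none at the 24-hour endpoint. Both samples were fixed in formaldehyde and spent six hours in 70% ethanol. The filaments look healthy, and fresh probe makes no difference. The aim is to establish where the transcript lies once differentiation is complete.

Likely cause: The newly finished envelope may be excluding probe temporarily. Detection can fail after about 20 hours yet recover by 48, so stopping at 24 can miss usable mature cells.

Action: Extend the series to 30, 38 and 48 hours, as the timing is uncertain outside one strain and protocol. Check late positives for diminished pigment and thick envelopes instead of presuming they are new proheterocysts, then count labeled cells by stage. Before reporting that expression paused, test the blank sample with a ribosomal RNA probe and measure nifH by RT-qPCR.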